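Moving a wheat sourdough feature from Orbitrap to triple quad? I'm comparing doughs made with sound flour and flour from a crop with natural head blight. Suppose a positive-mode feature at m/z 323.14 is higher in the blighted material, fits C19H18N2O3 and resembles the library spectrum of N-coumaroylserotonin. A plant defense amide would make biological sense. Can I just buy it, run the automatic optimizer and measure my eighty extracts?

Isomers have the same precursor mass and can have similar spectra, while a transition sees only molecules that produce its selected fragment. A method optimized on a purchased compound can therefore miss the one in your samples.

Your candidate has a known look-alike. In small-scale lager from barley heavily inoculated with Fusarium culmorum, the raised C19H18N2O3 feature is not N-coumaroylserotonin. It elutes at a different time and gives m/z 131.05 where the standard gives 147.04. Whether that holds for naturally infected wheat or dough isn't established, so find out which case you have:

1. Buy the standard and split an extract rich in the feature into two portions. Spike one.
2. Record LC-MS/MS of 323.14 in both under the same conditions.
3. See whether the spike adds to the native peak or elutes apart from it.
4. Read the acyl ion in the unspiked peak. Coumaroyl gives 147.04, and cinnamoyl, with one oxygen fewer, gives 131.05. Give this and retention priority over the library score.
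5. If retention and diagnostic fragments match, optimize on the standard as you planned.
6. If the peak separates and gives 131.05, report it as a putative oxygenated cinnamoyl-serotonin derivative and first try 323.1 → 131.05, taken from your own spectrum.

You might ask whether this is sure to work. You can rely on the exclusion: a peak that differs from the spike in retention and acyl ion is not N-coumaroylserotonin, however well the biology fits. The replacement transition is only worth a try. Seeing a fragment in a high-resolution spectrum does not show that it will be sensitive or selective enough on your triple quad. Run it on doughs from both flours, and queue the eighty extracts when you have seen it pick out your peak.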